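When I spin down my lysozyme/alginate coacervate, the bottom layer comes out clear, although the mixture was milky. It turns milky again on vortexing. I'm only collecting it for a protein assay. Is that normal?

Yes, that's normal. The milkiness comes from tiny droplets scattering light. Spinning merges them into one continuous layer with almost no interfaces left to scatter, so it looks clear, and vortexing breaks it into droplets again. The clear bottom layer is your coacervate.

To collect it, spin again and remove the supernatant without vortexing. The dense phase is viscous and hard to pipette accurately, so it's easiest to use a preweighed tube, weigh the layer, and dissolve it all in place. Buffer with about 0.5 to 1 M NaCl should do it, and it's ready when it stays clear after mixing. Avoid rinsing with water, which can change its composition.

Dilute into your assay's range and use lysozyme standards in the same buffer, since BSA responds differently. Include an alginate blank, and choose A280 or BCA over Bradford if you can, as alginate may interfere with dye binding. Keep the supernatant too, because total protein minus what's left there gives you an easy check on the result.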